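A test proved on one version of its target can report other versions as missing. Microbiologists surveying deep rock, for instance, screen their sequences against lists of known contaminants. Those lists come mostly from work on bacteria, so contaminating archaea go unflagged and can pass for residents.

Oceanographers count the symbiont Richelia inside diatoms by its orange glow. In some blooms, for unknown reasons, it glows red like its host's chloroplasts, and occupied cells on a filter look vacant. The mechanisms are unrelated, but in both cases the criterion is narrower than the category.

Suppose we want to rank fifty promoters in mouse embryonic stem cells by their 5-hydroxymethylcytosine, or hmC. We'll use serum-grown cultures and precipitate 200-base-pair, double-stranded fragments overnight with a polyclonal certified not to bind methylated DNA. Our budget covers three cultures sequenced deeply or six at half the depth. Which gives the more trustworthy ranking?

Before dividing the budget, ask whether our category has several members, because repetition never recovers one that the test excludes. Across a CpG, hmC may face ordinary C, methylcytosine, called mC, or another hmC. Any of these could be our unlisted archaeon or red symbiont, and promoters rich in it would rank too low in every replicate.

As it happens, one polyclonal recognises hmC/mC and hmC/hmC on short duplexes, yet hardly recognises hmC/C, even in generous amounts. The reason is unknown. It also hardly binds mC/mC, so it would earn our certificate.

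Ours may behave similarly. Fortunately, unlike those field scientists, we can abolish the difference between forms. Denature the DNA before precipitation, accept losing the pairing information, and run an IgG control. Then, provided that coverage is adequate, choose the six cultures.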